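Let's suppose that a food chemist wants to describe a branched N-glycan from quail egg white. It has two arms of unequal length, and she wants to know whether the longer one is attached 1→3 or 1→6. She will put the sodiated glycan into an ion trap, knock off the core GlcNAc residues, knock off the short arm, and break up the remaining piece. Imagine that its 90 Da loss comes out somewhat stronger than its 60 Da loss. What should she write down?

Notice that the short arm comes off last. Someone who does this work regularly will catch that at once, because in a branched glycan the path to an ion can change its cross-ring pattern. We normally expect a 1→6 linkage to lose 60, 90 and 120 Da at about five to three and a half to one. Yet when a 3-arm is the last thing removed, that can become about four to six to one. Pick the winning peak and you would name the wrong arm. Insist on the usual ratio and you might announce a second isomer.

We don't know whether this quail glycan shows the shift, and that is her reason to check before writing anything.

Here is how she does it. She makes the glycan up to 50 micromolar in half water, half methanol, with 50 micromolar sodium chloride, and nanosprays it. She has helium in the trap and isolates with a window one mass unit wide. She activates for 30 milliseconds at a Q of 0.25, with normalized collision energy between 30 and 40 percent.

First she follows her original path, taking care to select the C-type ion that has the branching mannose at its reducing end. She fragments it and notes all three losses. Then comes the step that counts. She starts over and makes that ion the other way round, short arm first and core last, and notes the three losses again.

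Now put the spectra side by side. Is the 90 Da loss at least five times each of the others in both? Then she writes 1→3. Does the pair fit neither that rule nor our two 1→6 patterns? Then she leaves the linkage blank, hunts for fragments of equal mass, and calibrates with the known isomers 6-G1 and 3-G1 before speaking of a mixture. But if four to six to one turns into five to three and a half to one, she writes 1→6.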